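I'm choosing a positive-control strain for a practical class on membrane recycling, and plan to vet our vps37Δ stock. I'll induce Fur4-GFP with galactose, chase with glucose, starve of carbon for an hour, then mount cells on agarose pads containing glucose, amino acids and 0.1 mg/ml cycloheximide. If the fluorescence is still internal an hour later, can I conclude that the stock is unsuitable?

You would be judging a strain's behaviour while exposing it to an inhibitor. If an additive suppresses that behaviour, good and bad stocks fail alike, and the test can't separate them.

Your pads contain such an additive. At that dose, cycloheximide stops Fur4 from detectably returning to the surface even in authentic vps37Δ cells, by an unknown mechanism. Internal fluorescence is what a good stock would show, so you could discard exactly the strain you need.

Vet it without the drug, trusting a 20-minute glucose chase to limit new synthesis. Once starvation has cleared the surface, refeed half the cells with glucose alone and half with glucose plus cycloheximide, and image at 3, 10, 30 and 60 minutes. Accept the stock if bright outlines reappear with glucose alone.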